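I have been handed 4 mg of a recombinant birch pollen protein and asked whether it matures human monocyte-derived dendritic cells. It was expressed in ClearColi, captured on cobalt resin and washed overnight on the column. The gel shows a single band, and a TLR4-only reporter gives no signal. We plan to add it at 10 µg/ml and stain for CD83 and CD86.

What else in this tube could raise those markers? ClearColi makes lipid IVA, which does not trigger human TLR4, so the silent reporter tells me little. Other bacterial stimulants can survive long washing and mimic a real effect. They are probably lipoproteins acting through TLR2. Polymyxin B resin strongly reduces their activity, perhaps because they travel with lipid IVA, so I need that step even with this strain.

1. I will dialyze into phosphate-buffered 150 mM NaCl at pH 7.4, adjust to 1 mg/ml and hold back an untreated sample.
2. I will wash 200 µl of resin per milligram of protein twice with endotoxin-free PBS.
3. Once a small portion shows acceptable stability and recovery, I will mix the rest with resin continuously for 8 hours at room temperature.
4. I will remove the beads, sterile-filter, remeasure the concentration and freeze aliquots.
5. I will titrate treated and untreated protein at matched concentrations above and below 10 µg/ml, so that lost protein cannot look like cleanup.

The cells I choose decide whether that titration means anything. I need THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Reporters without those additions can detect synthetic lipopeptide well yet barely notice these contaminants, probably because CD14 amplifies the response. I will incubate 50,000 cells in 100 µl for 24 hours, including buffer, ultrapure LPS and synthetic lipopeptide controls, and read fluorescence in viable cells.

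My target is a signal indistinguishable from buffer at 10 µg/ml. Failing that, I will try fresh resin or move to mammalian expression.

These conditions rest on thin evidence, and quiet reporters guarantee neither complete removal nor quiet dendritic cells. Before crediting the pollen protein with any maturation, I will compare it against an identically processed empty-vector preparation or confirm it with a mammalian-expressed version.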